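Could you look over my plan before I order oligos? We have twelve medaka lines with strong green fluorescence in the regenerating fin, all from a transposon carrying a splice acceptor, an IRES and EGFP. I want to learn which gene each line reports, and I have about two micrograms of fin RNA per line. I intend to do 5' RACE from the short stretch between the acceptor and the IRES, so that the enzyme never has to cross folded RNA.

An entire IRES separates your primer sites from EGFP. If splicing uses a cryptic acceptor near the start codon, those sites vanish, yet the fins can still glow. Put all three antisense primers inside EGFP, starting around coding positions 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence even the short products, read upstream until the vector match ends, and map what lies beyond. Evidence for this bypass comes from another species, so let those junctions tell you what your fish do.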